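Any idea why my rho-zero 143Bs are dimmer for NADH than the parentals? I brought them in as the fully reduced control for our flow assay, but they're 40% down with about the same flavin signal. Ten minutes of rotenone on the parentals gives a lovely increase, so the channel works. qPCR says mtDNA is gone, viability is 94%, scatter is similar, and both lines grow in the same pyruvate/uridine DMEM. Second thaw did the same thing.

The dimness is probably real. Lasting mtDNA loss gives cells time to remodel, so it can lower NAD(P)H fluorescence and raise FAD/(NAD(P)H+FAD), the opposite of acute rotenone. Rho-zero cells can have a high NADH/NAD+ ratio yet fluoresce weakly, because brightness depends on how much NAD(P)H there is and whether it is protein-bound. The direction varies between systems and the mechanism is uncertain, so I'd check these causes in your cells, in order.

1. They have less bound mitochondrial NADH. Their remodeled mitochondria lack assembled complex I and have altered TCA activity, so the brightest part of the signal can shrink.

2. Their total pool is smaller. An enzymatic NAD+/NADH assay, normalized to protein, will show this, whereas normal or high extracted NADH points to binding or lower NADPH.

3. Pyruvate is oxidizing their cytosolic NADH through lactate dehydrogenase. They depend on this far more than the parentals do, even in identical medium. Compare both lines after 30 minutes in glucose buffer with and without 1 mM pyruvate, and see whether the gap narrows. Keep glucose at 10 mM, since its availability can also change the gap.

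Add rotenone and oligomycin tubes to that run, where rho-zeros should stay flat while parentals rise. That makes them a useful negative control for respiratory responses.

For your fully reduced reference, use each sample's own cells with rotenone plus antimycin A, at 1 µM each for ten minutes, and pair it with titrated FCCP, starting near 1 µM, for the oxidized end.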